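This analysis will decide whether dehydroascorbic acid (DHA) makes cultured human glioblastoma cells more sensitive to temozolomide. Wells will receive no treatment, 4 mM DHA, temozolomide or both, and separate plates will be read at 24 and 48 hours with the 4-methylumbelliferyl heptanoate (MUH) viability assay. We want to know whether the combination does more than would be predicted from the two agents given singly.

The prediction depends on a correct value for DHA alone, which MUH cannot be trusted to supply. In glioblastoma cells, MUH fluorescence barely moves after 24 hours at 4 mM DHA, while attached protein, stained with sulforhodamine B (SRB), falls by up to about half. Entering DHA as inactive would let its own effect be credited to sensitization. Every well will therefore be read both ways.

1. At the end of treatment, wash with phosphate-buffered saline (PBS). Add 100 µg/mL MUH in medium lacking serum and phenol red, incubate for one hour at 37 °C, and record fluorescence at 460 nm.

2. Immediately wash those wells twice with cold PBS, fix them in 10% trichloroacetic acid for 30 minutes at 4 °C, and complete standard SRB staining. Include the 48-hour plates, because longer exposure makes the DHA effect clearer by SRB while MUH stays nearly flat.

3. For each assay and time, calculate 100 × treated signal / mean untreated signal.

4. Examine the wells given only DHA first. If SRB falls beyond replicate scatter while MUH stays level, record that MUH has missed an effect. Close MUH replicates and a successful detergent control will not overrule this, since neither demonstrates sensitivity to a partial loss.

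5. Where the readouts diverge in this way, use SRB for all arms of the combination analysis. Under independent action, the predicted percentage remaining is the product of the two single-agent percentages divided by 100. Compare the observed combination with that prediction, allowing for replicate scatter.

6. Describe reductions as less attached cell protein, because SRB does not distinguish death from slowed growth or detachment.

The report will show both readouts for every arm. Wherever SRB falls and MUH does not, the verdict on sensitization will come from SRB.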